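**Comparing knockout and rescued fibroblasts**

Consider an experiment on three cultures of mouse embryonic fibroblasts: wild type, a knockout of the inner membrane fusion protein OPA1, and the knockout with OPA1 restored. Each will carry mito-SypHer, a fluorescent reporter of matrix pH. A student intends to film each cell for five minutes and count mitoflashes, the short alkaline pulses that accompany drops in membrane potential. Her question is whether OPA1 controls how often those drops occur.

In these cells, OPA1 knockout leaves depolarizations about as frequent as usual, but very few come with a detectable flash. Restoring OPA1 partly recovers that fraction. Flash counts could thus suggest a convincing loss and rescue of depolarizations that had continued all along. Because laboratories do not all obtain the same result, the student should measure the relationship in each culture.

She should load the potential dye TMRM at 20 nM and record it alongside SypHer at 37°C, about once per second. The essential step is to identify events from TMRM alone, as sudden, reversible losses that exceed baseline noise and are not focus shifts. Starting with a few dozen per culture, she then looks for a SypHer rise at each site, initially within one frame of onset.

This gives depolarizations per cell per minute and coupling, the fraction accompanied by a flash. High coupling in all three cultures justifies counting flashes under those conditions. Otherwise, she should answer her question from the TMRM rate and report coupling beside it.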